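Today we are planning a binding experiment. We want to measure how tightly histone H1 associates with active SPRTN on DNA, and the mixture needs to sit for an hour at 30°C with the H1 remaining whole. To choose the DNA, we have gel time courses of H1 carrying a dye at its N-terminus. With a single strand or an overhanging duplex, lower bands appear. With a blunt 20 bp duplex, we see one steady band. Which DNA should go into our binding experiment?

You are tempted by the blunt duplex, but you could end up measuring the affinity of a truncated histone. Short blunt duplexes activate SPRTN, chiefly to take about 2 kDa off H1's C-terminus. Our dye sits at the opposite end, on a remnant nine-tenths the original size, which can blend into the starting band.

So before measuring any binding, move the dye. Put one Cy5 on a cysteine at the very last position, and clear away free dye. Now even the shortest cut takes fluorescence out of the main band.

Run a time course under your intended binding conditions, since salt and DNA format matter. Include one reaction lacking DNA and another lacking enzyme. Separate the samples on Tris-Tricine with the front retained, and scan from top to bottom before staining. Look for a small peptide that grows as the main band fades.

If it rises above the controls, that mixture cannot give you a clean affinity for whole H1. Consider catalytically inactive SPRTN instead, and use the same assay to verify that the tail survives the hour.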